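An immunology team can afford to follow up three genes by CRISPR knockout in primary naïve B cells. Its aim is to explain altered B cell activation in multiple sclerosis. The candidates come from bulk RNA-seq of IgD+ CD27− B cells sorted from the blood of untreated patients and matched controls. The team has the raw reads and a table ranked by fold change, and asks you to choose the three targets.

**1. Why might the top three genes waste the budget?**

Genes abundant in memory cells will rank highly if more such cells entered the patients' tubes. Knocking them out in naïve cells would then pursue a change that never happened. Restaining for IgD and CD27 cannot exclude this.

**2. How do you make a defensible shortlist?**

First recover receptor sequences from the reads, donor by donor. Flag those that are switched or heavily mutated, including IgM, without treating a stray mutation as memory. If the flagged proportion tracks diagnosis, rerank with it as a covariate and favour genes that persist, ideally with single-cell confirmation. If it is low and balanced, use the existing ranking.

**3. Could published purities or stricter sorting spare you this work?**

They could not. Estimates run from a few percent mutated after fluorescence sorting to roughly 30% memory with computational CITE-seq gating, without explanation or agreement across labs. Check these samples. Reserve CD20, CD21 and CD24 refinement for proven contamination, since it is untested on sorters, reduces yield and leaves disease-related imbalance.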